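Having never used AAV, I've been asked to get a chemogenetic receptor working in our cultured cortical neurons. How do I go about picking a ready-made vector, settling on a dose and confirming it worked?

I'd order ready-made AAV-hSyn-hM4D(Gi)-mCherry to inhibit neurons, or AAV-hSyn-hM3D(Gq)-mCherry to excite them, plus a matching hSyn-mCherry control. Addgene sells titered preparations, and the synapsin promoter keeps expression largely neuronal. Avoid DIO or FLEX versions unless your cells express Cre. AAV1 and AAV-DJ work well in culture if available, while AAV8 or AAV9 will usually do at a higher dose. Register the work with your biosafety office, then store single-use aliquots at -80°C in low-binding tubes.

Settle the dose with one pilot plate. At 5 to 7 days in vitro, add 1,000, 10,000 or 100,000 vector genomes (vg) per cell, keeping some wells untreated. For 100,000 neurons, the top dose is 1 µL of a 10^13 vg/mL stock, so dilute in conditioned medium first. Leave the virus on and continue your normal half-medium changes, since neurons tolerate full changes poorly.

After 10 to 14 days, stain for MAP2 or NeuN and count the mCherry-positive neurons. Take the lowest dose that labels roughly 70 to 80% without neurite beading or cell loss. The receptor fusion is much dimmer than free mCherry, so try an anti-RFP antibody before raising the dose. If labeling really is sparse, go threefold higher or change serotype.

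Then test function with 100 nM deschloroclozapine or 1 to 10 µM clozapine N-oxide. With hM3Dq, expect a calcium rise within minutes or c-Fos staining at 90 minutes, which is easiest if you lack live imaging. With hM4Di, look for reduced firing or fewer calcium transients using a multielectrode array, patching or Fluo-4. Inhibition only shows in active cultures, so record a baseline and, if they're quiet, raise activity with 10 to 20 µM bicuculline. Give both receptor and control cultures ligand or vehicle, and repeat across three preparations. You want a response only where receptor and ligand are both present.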